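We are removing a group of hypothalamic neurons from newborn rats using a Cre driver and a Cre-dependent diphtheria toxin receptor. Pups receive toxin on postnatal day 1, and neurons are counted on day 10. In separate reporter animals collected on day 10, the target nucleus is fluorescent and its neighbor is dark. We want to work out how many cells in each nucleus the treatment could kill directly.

Let N cells have recombined by dosing, and let f(t) be the fraction detectably fluorescent at age t. They contribute N × f(t) visible cells. Direct deaths equal N × k, where k is the fraction killed.

Permanent recombination does not keep f constant, and killing needs little receptor. Thus f(10) can be zero while k is large, so darkness on day 10 sets no upper limit on deaths.

Instead, map the reporter on day 1, treating even faint populations as vulnerable. Because corpses are cleared, also stain for death daily through day 10.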